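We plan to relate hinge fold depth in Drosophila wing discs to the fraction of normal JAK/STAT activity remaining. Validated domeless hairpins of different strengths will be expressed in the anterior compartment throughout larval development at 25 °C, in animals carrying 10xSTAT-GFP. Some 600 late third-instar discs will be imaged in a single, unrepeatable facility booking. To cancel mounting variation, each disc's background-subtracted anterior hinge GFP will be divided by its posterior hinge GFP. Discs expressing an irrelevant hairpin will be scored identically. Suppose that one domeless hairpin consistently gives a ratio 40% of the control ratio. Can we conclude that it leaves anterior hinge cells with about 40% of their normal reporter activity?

I want the anterior signal relative to its normal value, but I am measuring anterior divided by posterior. The ratio relative to control therefore equals the fraction remaining in the anterior divided by the fold change in the posterior. It gives 40% remaining only if the posterior is unaffected.

The irrelevant hairpin accounts for the normal asymmetry between compartments and for general effects of the driver and RNAi. Background is subtracted, and mounting effects shared across a disc should cancel. GFP persistence worries me little, since knockdown runs throughout larval development and the claim concerns reporter activity.

That leaves the denominator. The hairpin is confined to the anterior, but its consequences need not be. Domeless binds and internalises secreted Unpaired ligands, so removing it from anterior cells could leave more ligand to reach posterior cells, especially near the boundary. Prolonged loss of JAK/STAT signalling also impairs hinge growth, and a disturbed compartment can alter its neighbour's growth and signalling, including through stress-induced Unpaired expression. I do not know how large these effects would be here, but the control hairpin would reproduce none of them. If posterior GFP rose by a quarter, a ratio of 40% would mean that the anterior retained 50%. The error could also grow with hairpin strength, distorting the very curve I want, and 600 discs would only make that biased estimate more precise.

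Since the booking cannot be repeated, I need to make the denominator testable beforehand. I would mount control and knockdown discs together and image them at fixed, unsaturated settings, then compare unnormalised posterior intensities across genotypes. With so many discs spread over shared slides, mounting variation should largely average out. If the posterior shifts, I can use anterior intensities relative to the same-slide controls instead.

So I cannot conclude 40% from the ratio alone. Until the posterior is shown to be stable, there is a real risk that part of the apparent anterior loss is a change in the reference.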